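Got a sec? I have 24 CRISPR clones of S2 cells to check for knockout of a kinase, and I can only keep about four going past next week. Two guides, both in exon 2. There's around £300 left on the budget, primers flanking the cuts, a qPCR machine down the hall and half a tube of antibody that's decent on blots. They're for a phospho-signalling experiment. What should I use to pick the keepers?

Use the western to pick them, then sequence the best few. Loss of protein is what your experiment needs, and S2 cells are roughly tetraploid, so a clone can easily hide an intact copy. Skip qPCR, since frameshifted transcripts often persist.

Start by PCRing all 24 across the cuts, which is cheap and shows deletions. Don't reject wild-type-sized bands, as they may carry small frameshifts. Then blot all 24 on two or three gels, with about 20 µg per lane, a loading control, and parental lysate at 100, 25 and 10 percent to show your detection limit. Save and reuse the diluted antibody, and keep the membranes full length to catch truncated products.

Send PCR products from the best six to eight blank clones for Sanger sequencing, and analyse them against the parental trace with ICE or DECODR. Nanopore amplicon sequencing is better for messy mixtures, and either should fit your budget. Keep clones with no protein, no wild-type reads and no in-frame alleles. Sequence matters especially if the antibody's epitope lies in the region you cut.

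I'd keep three healthy knockouts with different alleles, plus one unedited clone as a control, since signalling varies between clones. Freeze vials of the runners-up before dropping them, and confirm your eventual phospho phenotype by re-expressing the kinase.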